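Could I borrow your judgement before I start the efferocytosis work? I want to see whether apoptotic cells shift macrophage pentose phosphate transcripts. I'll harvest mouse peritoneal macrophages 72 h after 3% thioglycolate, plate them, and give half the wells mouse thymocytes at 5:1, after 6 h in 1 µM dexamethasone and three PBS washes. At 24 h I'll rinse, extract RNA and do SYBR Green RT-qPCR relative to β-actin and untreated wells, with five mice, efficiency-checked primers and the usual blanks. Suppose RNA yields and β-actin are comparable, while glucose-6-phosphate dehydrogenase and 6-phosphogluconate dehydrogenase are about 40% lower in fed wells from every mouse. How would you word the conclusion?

Let's follow the RNA. Our primers recognise both cell types, so thymocytes could add β-actin and make the enzymes look lower. For a 40% drop, they would have to supply 40% of the well's β-actin message even if they carried neither target. We add five per macrophage, but each holds roughly a tenth as much RNA or less. Apoptosis then degrades their messages, rinsing removes most free cells, and lysosomes digest the engulfed ones within hours. Little should remain at 24 h, which fits our comparable yields and β-actin.

We should also follow the dexamethasone, since macrophages respond to it. Three washes at roughly 30-fold dilution each take 1 µM below 0.1 nM before dilution into the well. The tiny cell pellet holds some extra, but that diffuses out during washing, so carryover is unlikely to explain this shift.

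We can therefore write: "Exposure to apoptotic thymocytes for 24 h reduced glucose-6-phosphate dehydrogenase and 6-phosphogluconate dehydrogenase mRNA by about 40% in thioglycolate-elicited peritoneal macrophages, normalised to β-actin and compared with paired untreated cultures, in all five mice." That supports downregulation of these oxidative pentose phosphate transcripts. Whether flux falls, or engulfment itself is required, would be our next experiment.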